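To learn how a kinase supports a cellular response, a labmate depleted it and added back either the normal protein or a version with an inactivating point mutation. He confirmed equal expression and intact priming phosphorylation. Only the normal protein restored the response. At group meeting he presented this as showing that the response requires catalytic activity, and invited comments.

His controls show that the mutant is made and matured, but leave open what else it has lost. An active-site change can weaken nucleotide binding and disturb functions that depend on shape. Two equally dead proteins can thus give different answers. PKCα D463H largely imitates wild type, sometimes to excess, whereas D463N, with over a thousandfold drop in ATP affinity, does not.

The most valuable addition is a second inactive substitution. He should obtain ATP and ADP binding curves for each protein, estimate the ATP-bound fraction from [ATP]/([ATP] + Kd), and see which mutant retains normal turnover and fractionation after stimulation. Those checks matter because results elsewhere are mixed and his kinase may differ. He should then rerun the rescue with all constructs at comparable levels, including empty vector.

One rescuing mutant would show that the response can occur without catalysis, though he should look for overshoot at endogenous expression. Uniform failure, including a well-regulated mutant, would support his reading. Meanwhile, his slide should list both lost catalysis and altered conformation as explanations.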